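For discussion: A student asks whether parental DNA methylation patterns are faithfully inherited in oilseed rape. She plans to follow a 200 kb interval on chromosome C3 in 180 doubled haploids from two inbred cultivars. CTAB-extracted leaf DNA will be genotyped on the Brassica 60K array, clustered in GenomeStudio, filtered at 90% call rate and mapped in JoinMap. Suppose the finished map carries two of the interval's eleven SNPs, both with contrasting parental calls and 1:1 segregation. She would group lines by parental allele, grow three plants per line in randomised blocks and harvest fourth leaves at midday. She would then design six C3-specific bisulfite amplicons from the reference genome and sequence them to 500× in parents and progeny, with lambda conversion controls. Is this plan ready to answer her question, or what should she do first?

Bisulfite sequencing reports which cytosines resisted conversion in whatever DNA the primers amplify. Lambda controls address incomplete conversion, matched leaves and harvest times limit developmental differences, and 500× is ample depth. Recombination within 200 kb should affect very few lines, so two markers would ordinarily be enough to assign parental origin.

The nine missing SNPs deserve attention, however. They may simply be monomorphic, which is common between cultivars. But oilseed rape carries closely related A and C genomes, and deletions and exchanges between them are frequent. If one parent lacks this C3 segment, probes specific to it would fail in about half the doubled haploids, and the 90% call rate filter would silently remove them. The two surviving markers do not exclude this. A probe that also binds the A genome copy can give one cluster when C3 is present and another when it is absent, producing contrasting parental calls and clean 1:1 segregation.

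In that case, the groups would differ in whether they possess the interval at all. Primers judged specific from the reference would either fail in one group or amplify the related copy, which becomes easier once bisulfite has reduced sequence complexity. Outright failure would be noticed, though only after the plants were grown. Amplification of the other copy could give two distinct parental patterns that track perfectly with genotype in the progeny. That would resemble faithful inheritance without two C3 alleles ever having been compared, and neither depth nor lambda would flag it.

She should first confirm that both parents carry the interval as a single C3 copy. That means inspecting the unfiltered calls and intensities for all eleven SNPs, looking for adjacent failures shared by one parent and half the lines, and settling any ambiguity with copy-specific quantitative PCR on untreated parental DNA. A structural difference is plausible rather than established, but would undermine the comparison. If both copies are intact, she can proceed with reasonable confidence.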